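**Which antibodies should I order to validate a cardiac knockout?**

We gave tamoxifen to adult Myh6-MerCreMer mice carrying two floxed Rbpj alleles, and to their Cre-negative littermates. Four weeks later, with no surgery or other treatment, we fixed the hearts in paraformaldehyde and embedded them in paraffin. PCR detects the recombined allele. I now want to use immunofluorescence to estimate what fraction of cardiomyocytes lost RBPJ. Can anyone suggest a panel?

**Best answer**

Your most important purchase is an antibody to total RBPJ, such as Cell Signaling's rabbit monoclonal D10A4. Avoid rat clone T6709 here. Its tissue staining tracks Notch activation, so unstressed adult hearts are nearly blank despite containing RBPJ. Your littermate controls would resemble knockouts, and counting negative nuclei would exaggerate deletion.

Perform heat retrieval at pH 9 and block in 5% BSA. Incubate overnight at 4°C with D10A4, starting at 1:300, plus mouse anti-α-actinin. Apply fluorescent secondaries for one hour at room temperature, and add wheat germ agglutinin and DAPI to assign nuclei to cells.

Score cardiomyocyte nuclei, then estimate protein loss as 1 − (positive fraction in knockouts ÷ positive fraction in controls).

The clone comparison is qualitative and mostly chromogenic, and other labs report mixed results, so pilot your fluorescence on both genotypes. Controls should have clear nuclear and faint cytoplasmic signal, while non-myocytes in knockouts should stay positive. Keep the dilution that best separates the genotypes.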